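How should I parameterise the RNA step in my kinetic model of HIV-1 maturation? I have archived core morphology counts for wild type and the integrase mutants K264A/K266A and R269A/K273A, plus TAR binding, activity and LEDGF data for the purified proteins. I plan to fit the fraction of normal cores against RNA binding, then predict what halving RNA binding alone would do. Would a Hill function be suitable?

No choice of curve can get that prediction from these mutants. The residues they alter also bind INI1/SMARCB1, and both substitution pairs weaken INI1 and RNA binding about equally. Your RNA coefficient would absorb any effect of INI1 loss. Activity and LEDGF data cannot warn you, because they report on other parts of integrase.

Before fitting, obtain the missing variable. Have the GST-tagged C-terminal domains tested by Alpha against biotinylated TAR and His-SUMO-INI1(183–304), below saturation and at roughly 100 mM NaCl. Include W235F as a control that binds both and W235E as one that loses both. For each partner, divide the background-subtracted mutant signal by the background-subtracted wild-type signal. Confirm by full-length pull-down, particularly for K264A/K266A, whose INI1 defect rests on isolated-domain evidence.

Now plot one retained fraction against the other. If the points follow the diagonal, as expected, the two contributions cannot be estimated separately. Model a single step representing the shared surface. An RNA-only prediction needs independent evidence or a mutant that loses RNA while keeping INI1.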